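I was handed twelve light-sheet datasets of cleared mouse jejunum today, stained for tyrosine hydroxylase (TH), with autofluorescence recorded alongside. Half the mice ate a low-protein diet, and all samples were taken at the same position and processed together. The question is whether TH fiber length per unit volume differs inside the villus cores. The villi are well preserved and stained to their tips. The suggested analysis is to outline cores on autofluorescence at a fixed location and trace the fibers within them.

I should outline the cores on autofluorescence and trace the fibers, just as suggested.

Cleared gut with a TH stain does make me think about the outer muscle, which can come away almost invisibly with the myenteric plexus attached. When the measurement covers the outer wall, that removes a rich source of signal, and bright bundles from the mesentery can push the mean the other way. For that question I would inspect a 3D reconstruction and trim it before measuring.

Here, though, the region is the inside of the villi. Neither the myenteric plexus nor the incoming bundles lie there, so a strip of muscle lost during preparation would change neither my fiber length nor my volume. Rejecting samples over it would waste good mucosa.

I will have the diet labels hidden, select whole villi by the same rule at the agreed location, and use identical tracing settings throughout. Then I will divide total fiber length by total core volume for each mouse and compare the diets using mice as the replicates.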